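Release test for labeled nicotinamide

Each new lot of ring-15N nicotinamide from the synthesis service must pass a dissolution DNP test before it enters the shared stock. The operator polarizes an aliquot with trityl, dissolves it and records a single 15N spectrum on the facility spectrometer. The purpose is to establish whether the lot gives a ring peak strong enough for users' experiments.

Operators usually choose neutral buffer, but that can fail a good lot. At least one setup loses the ring signal during neutral transfer and retains it at pH 12–13.

1. Dissolve about 50 mg in 4 mL of 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, so it travels basic.
2. Acquire without acid, because neutralizing costs most of the polarization.
3. Run a neutral aliquot with identical EDTA, volume, route and delay, because outcomes vary by laboratory.
4. Judge the lot in base unless neutral gives a usable signal at least as strong.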